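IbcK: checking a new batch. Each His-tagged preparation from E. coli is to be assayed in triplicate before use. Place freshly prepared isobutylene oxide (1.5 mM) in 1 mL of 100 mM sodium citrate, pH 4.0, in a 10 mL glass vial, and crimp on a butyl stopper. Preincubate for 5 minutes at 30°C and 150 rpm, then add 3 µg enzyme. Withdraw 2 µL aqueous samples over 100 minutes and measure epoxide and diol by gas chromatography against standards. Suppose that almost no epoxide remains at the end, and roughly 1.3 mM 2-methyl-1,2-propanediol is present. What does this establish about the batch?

Using epoxide loss and diol formation to measure a hydrolase assumes that the substrate survives in buffer for the length of the assay. That is reasonable for many simple epoxides near neutral pH. Isobutylene oxide, however, has a tertiary ring carbon that readily supports positive charge once the oxygen is protonated. Its acid-catalysed hydrolysis is therefore far faster than that of ethylene or propylene oxide, and gives the same 2-methyl-1,2-propanediol as the enzyme.

As a rough estimate, an acid rate constant of 5–10 per molar per second gives a half-life of about 10–25 minutes at pH 4. The incubation then spans four to ten half-lives, enough to convert about 95% or more without enzyme, and some substrate is already lost during preincubation. For the endpoint to indicate catalysis, the uncatalysed half-life would need to be several hours. The observed conversion needs only about 4 µmol per minute per milligram from the enzyme, which is plausible, but an inactive batch would finish in much the same place.

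Escape into the 9 mL headspace, uptake by the stopper and reaction with citrate could also remove epoxide. Recovery of 1.3 mM diol from 1.5 mM substrate limits permanent losses by these routes to roughly 13%. They might explain the shortfall, but good recovery cannot distinguish enzymatic from acid hydrolysis.

The result therefore establishes that the epoxide hydrolysed, and says essentially nothing about whether the batch is active. The assay should be moved to about pH 7–7.5, for example in phosphate, where background hydrolysis is much slower. Matched vials containing no enzyme or heat-inactivated enzyme should be sampled from the moment of addition. A batch should pass on its blank-corrected initial rate of diol formation, shown to scale with enzyme amount and compared with a known active preparation.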